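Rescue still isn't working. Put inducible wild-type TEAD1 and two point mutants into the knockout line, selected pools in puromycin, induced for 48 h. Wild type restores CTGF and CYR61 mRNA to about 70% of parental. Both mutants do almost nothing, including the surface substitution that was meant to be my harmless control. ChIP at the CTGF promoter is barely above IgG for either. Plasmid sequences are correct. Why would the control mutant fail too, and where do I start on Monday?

My best bet is that neither mutant protein is accumulating, through poor induction or instability. Puromycin resistance doesn't guarantee expression, and surface substitutions can still disrupt folding.

On Monday, induce all three pools alongside uninduced controls for a TEAD1 blot, transgene qPCR and immunofluorescence. Use a tag antibody if possible, in case the mutations affect the epitope.

Low RNA or few positive cells points to the pools, so remake them alongside wild type. Normal RNA with little protein suggests instability, so titrate the inducer to compare matched levels, or choose another substitution.

If protein is plentiful and nuclear, your control probably isn't harmless. Check its position against the DNA, YAP and palmitate binding sites, suspecting DNA binding first given the ChIP. A common benign variant from gnomAD would be a safer replacement.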